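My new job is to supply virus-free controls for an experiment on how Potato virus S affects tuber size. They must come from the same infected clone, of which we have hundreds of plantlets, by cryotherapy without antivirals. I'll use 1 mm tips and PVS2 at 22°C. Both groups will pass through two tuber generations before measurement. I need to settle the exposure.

Lingering freezing stress is the obvious objection, but two tuber generations should let that fade. The harder matter is that I'll be purifying by killing, while the easiest thing to score is how much lives. A setting that rescues the most tissue probably rescues some of what I'm trying to remove. For me, that means infected cells close to the meristem coming through with it. My vigorous would-be controls would carry virus S, and if I trusted them, I'd conclude that it has no effect on tubers.

My instinct would be to shorten PVS2 and let ice do more, but that is known to reduce regrowth without giving clean plants. Going moderately long doesn't work either, nor does skipping the nitrogen after a long soak. What little evidence exists supports overshooting drastically and then freezing.

So I'll aim for 3–5% regrowth, counted as organized shoots, and choose among 120, 135 and 150 minutes in a pilot. At around one clean plant per 60 tips, 300 tips is a sensible batch. I'll multiply only lines that are negative by RT-qPCR at three months and again after three months in the greenhouse.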